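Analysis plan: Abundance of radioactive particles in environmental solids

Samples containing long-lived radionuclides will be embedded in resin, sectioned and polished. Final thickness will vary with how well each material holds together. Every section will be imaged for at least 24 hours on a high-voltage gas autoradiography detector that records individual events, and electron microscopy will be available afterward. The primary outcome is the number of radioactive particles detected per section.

Every hotspot will be classified by its count rate over time before entering the total. This is necessary because air pockets can generate weak, nonradioactive spots, mainly in sections thicker than about 100 µm. Pockets follow a repositioned sample, and spectra and brightness cutoffs cannot reliably exclude them.

We will divide each complete acquisition into 25 equal bins and plot each spot's fractional counts. Constant profiles will indicate particles. Profiles that increase over roughly 4–10 hours and then flatten will indicate probable air pockets, while declining ones will indicate probable dust or electronic artifacts. Erratic profiles will also be flagged. These timings rest on limited evidence, so we will check rising spots for voids by electron microscopy.

Constancy will be tested using χ² = Σ(n − m)²/m, with raw bin counts n, mean m, and degrees of freedom equal to bins minus one. Bins will be merged until m exceeds five. Steady spots will undergo elemental mapping.

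We will tabulate steady sources, probable artifacts and unresolved spots, including flat ones with few counts, alongside thickness.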